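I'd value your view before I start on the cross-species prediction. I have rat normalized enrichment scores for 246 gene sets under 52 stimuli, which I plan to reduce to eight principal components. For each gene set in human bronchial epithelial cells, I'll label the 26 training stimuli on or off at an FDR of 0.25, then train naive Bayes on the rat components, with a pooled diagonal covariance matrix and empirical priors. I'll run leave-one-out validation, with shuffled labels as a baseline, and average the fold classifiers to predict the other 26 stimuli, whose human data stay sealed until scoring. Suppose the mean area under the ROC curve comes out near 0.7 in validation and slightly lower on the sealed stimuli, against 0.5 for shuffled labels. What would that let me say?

The first thing I would consider is whether validation flatters the model. Computing components from all 52 rat profiles uses the test inputs, but no human test labels, so it does not leak the answers. Leave-one-out with empirical priors has a small bias of its own, because removing an on stimulus lowers the prior used to score it. That pushes the area downwards, mainly for rarely active sets. Your shuffled baseline of 0.5 suggests little net distortion, and the sealed stimuli provide an independent check. A slight drop there is well within what 26 stimuli would produce by sampling.

The second issue is what the classifier learns. The components mix all the rat gene sets, so a human set can be predicted from broad features, such as response strength or an inflammatory programme, without its rat counterpart behaving similarly. That could account for a good part of the performance, but it would still be real cross-species prediction. It matters only if you claim conservation of individual pathways, for which you would want comparisons with the matching rat score alone and with overall response strength.

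You could say that rat expression responses carry moderate, generalisable information about which human gene sets are called on under new stimuli of this kind. For an average scorable set, the model would rank an on stimulus above an off one a little under 70% of the time, against 50% by chance. Report how many sets had both classes and could be scored, and get the interval by resampling whole stimuli, since overlapping gene sets are correlated. The claim applies to average performance in these cells and conditions, and individual sets will be estimated much less precisely. It would not establish that rat cells can replace human ones, but the design supports the predictive claim and I would go ahead.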